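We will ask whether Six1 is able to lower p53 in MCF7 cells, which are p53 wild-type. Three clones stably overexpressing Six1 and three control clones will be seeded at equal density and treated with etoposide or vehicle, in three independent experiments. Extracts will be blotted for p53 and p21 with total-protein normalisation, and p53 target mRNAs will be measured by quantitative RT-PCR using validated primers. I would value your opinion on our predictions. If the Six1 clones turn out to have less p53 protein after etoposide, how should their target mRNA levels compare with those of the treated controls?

Suppose the conclusion that Six1 can lower p53 proved wrong despite sound blots, primers and vehicle controls. One step those controls cannot see is clone selection: the Six1 clones might have inherited a weak p53 response by chance. MCF7 clones do vary, but three independently derived Six1 clones would all have to fall below three controls. That is unlikely if the difference is consistent across clones and exceeds the spread among controls.

Another unseen step is the Six1 dose, which could far exceed that in tumours. This would matter for a claim that endogenous Six1 normally restrains p53. The question here is only whether it is able to, and even a high dose can answer that. Dose therefore limits how far the result generalises without changing the prediction.

Finally, less p53 protein need not mean less transcription if the remainder still saturates its response elements. High-affinity promoters such as that of p21 could be partly buffered after a strong etoposide dose. Erasing the difference, however, would require saturation across the whole panel, including weaker targets. Etoposide acts on these genes largely by stabilising and activating p53, which is functional in MCF7, so compression of some differences is more plausible than their disappearance.

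The Six1 clones should therefore have lower levels of p53-activated mRNAs, such as CDKN1A, MDM2 and BBC3, than the treated controls, with less p21 protein as well. These transcripts will probably still rise above vehicle levels, and their shortfall will vary by gene rather than match the p53 decrease exactly.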